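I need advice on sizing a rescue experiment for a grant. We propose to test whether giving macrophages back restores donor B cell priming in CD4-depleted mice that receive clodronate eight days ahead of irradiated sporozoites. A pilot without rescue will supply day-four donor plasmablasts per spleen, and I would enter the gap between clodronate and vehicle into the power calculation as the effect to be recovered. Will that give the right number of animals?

It could give too few, because part of that gap may have nothing to do with priming. This treatment can leave such mice with a much smaller splenic B cell pool. Plasmablasts, unlike germinal centre and memory cells, decline by more than the pool does, and a rescue of priming might recover only that extra part. For example, a twelvefold plasmablast gap alongside a fourfold pool gap leaves just threefold.

Reports of the pool loss are mixed across labs, so bead-count total B cells in the pilot, use empty liposomes as the control, and put the totals in the application. If they are unchanged, keep your calculation.

Otherwise, work out 100 × donor plasmablasts ÷ total B cells for each animal. Include three or four unimmunized recipients per treatment to test the still unproven idea that donor cells shrink with the pool anyway. Provided their donor frequencies are alike, take both the effect size and the variance from the normalized values, and budget your animals on those.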